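Anyone scanning brains during learning might assume that a significant value coefficient means that the region represents value. I've been reading why it needn't. Confidence climbs with value and follows the same activity, so a regression without it can award value too much.

Then there are voltage dyes calibrated with assumed ion permeabilities. Overstate those for sodium and chloride, and the calculated voltage steps shrink, making the dye look too responsive despite a smooth fit. Both estimates quietly take up the error in something nobody varied.

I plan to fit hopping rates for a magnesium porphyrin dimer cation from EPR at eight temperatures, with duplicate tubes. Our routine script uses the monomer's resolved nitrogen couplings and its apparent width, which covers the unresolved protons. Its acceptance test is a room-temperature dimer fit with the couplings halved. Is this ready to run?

The thing I never vary is the width. It is borrowed like the permeabilities, and the protons inside it go unmodelled like confidence. Hopping averages them, so my rate may be driven upward to supply the missing narrowing. The evidence is from a zinc dimer, and the direction is theoretical, so I must check.

It isn't ready. The acceptance test can pass without negligible protons or fast-limit exchange, probably because narrowing and hopping broadening cancel. I'll first get frozen-solution proton ENDOR of monomer and dimer and, if they match, add the largest isotropic couplings to the exchange model. I'll refit the monomer's residual width at all eight temperatures so that protons aren't counted twice. Then I'll fit only the rate, and compare it with the old script's.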